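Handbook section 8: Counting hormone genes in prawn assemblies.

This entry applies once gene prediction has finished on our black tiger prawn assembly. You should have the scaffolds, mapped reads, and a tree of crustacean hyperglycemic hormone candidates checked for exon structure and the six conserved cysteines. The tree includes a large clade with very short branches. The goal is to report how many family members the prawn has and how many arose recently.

Such clades arise through recent duplication, gene conversion or uncollapsed haplotypes. They also arise when a large integrated virus, such as a nimavirus, carries a hormone-like gene that is annotated once per insertion. How often this happens is unknown, so check each assembly.

1. Align the candidates' flanks and search them against known endogenous viruses and repeats. Introns, cysteines and normal depth cannot establish host ownership.
2. Where similarity spans neighboring genes, extend a consensus of BLASTN matches to both termini, aiming for three loci throughout. The unit may cover hundreds of kilobases.
3. Search it for viral polymerase, capsid and envelope genes using profiles, because protein identity can fall below 30%.
4. Map it back, choosing the cutoff from the observed identities. Divide nonoverlapping matched length by consensus length to estimate copies, and cross-check against half the element-host junction count.
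5. Compare that estimate with the clade's size, then confirm each member lies inside the element, since totals can agree by chance.
6. List virus-borne genes and unresolved fragments separately so that they do not inflate the family. Assess the remainder for allelism and duplication.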